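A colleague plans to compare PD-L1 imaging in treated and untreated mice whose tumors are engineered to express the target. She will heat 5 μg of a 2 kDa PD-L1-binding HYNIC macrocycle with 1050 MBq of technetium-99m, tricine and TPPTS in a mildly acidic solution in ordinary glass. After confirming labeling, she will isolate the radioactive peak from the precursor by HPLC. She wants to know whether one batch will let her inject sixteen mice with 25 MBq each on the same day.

The schedule requires 400 MBq at injection, and the plan does not establish that she will have it. With 5 μg of peptide, more than four fifths of the activity can remain in ordinary glass, even when the tracer is hydrophilic and almost fully labeled. That would leave under 210 MBq before purification or decay. Her chromatogram would give no warning, because it reports only on the liquid.

Why should a soluble peptide stay behind? My best guess is that the glass offers a limited number of sites, which soak up much of a small load. Would different glass and more peptide rescue the batch? They may well, and I would test that first, as follows.

1. Label 5 μg and 15 μg in both ordinary and silanized vials, in duplicate, at the intended volume and temperature. Record each starting activity and time.

2. Withdraw the liquid as for dosing and check its purity. Count the liquid and the emptied vial separately.

3. Multiply each count by 2^(t/6), where t is the hours elapsed. Divide corrected liquid activity by starting activity to obtain recovery.

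4. Calculate molar activity in GBq/μmol as MBq divided by nmol, where nmol = 1000 × μg / molecular weight in daltons. Her 5 μg gives 420 GBq/μmol, while 15 μg gives 140.

5. Select the lowest mass that recovers well within 100–300 GBq/μmol, where this tracer's uptake in such tumors peaks. Ordinary glass is fine if its recovery is high.

6. Drop the preparative HPLC. Removing unlabeled peptide roughly halves tumor uptake. What does the carrier contribute? Probably it fills binding sites outside the tumor. She should keep it modest, since an excess competes within the tumor and also halves uptake at 1.5–15 GBq/μmol.

She should schedule all sixteen mice together only if measured recovery, after allowing for purity, decay and syringe losses, leaves at least 400 MBq.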